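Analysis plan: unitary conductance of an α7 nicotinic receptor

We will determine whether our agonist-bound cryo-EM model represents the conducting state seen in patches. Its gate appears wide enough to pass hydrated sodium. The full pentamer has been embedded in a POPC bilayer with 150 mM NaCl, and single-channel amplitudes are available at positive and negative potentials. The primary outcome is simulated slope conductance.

We will first relax the agonist-bound receptor for about 1 µs per replicate, without voltage or backbone restraints. Fixing the deposited coordinates could preserve tight extracellular fenestrations, starving an open pore and producing false rectification with severalfold too little inward current.

After fenestration radii plateau, we will choose at least two hydrated, open snapshots, blind to current. Voltage runs will restrain each backbone to its snapshot at 5 kcal/mol/Å². Because validation is sparse and correction may be partial, we will compare each polarity separately with the recordings and a deposited-coordinate control.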